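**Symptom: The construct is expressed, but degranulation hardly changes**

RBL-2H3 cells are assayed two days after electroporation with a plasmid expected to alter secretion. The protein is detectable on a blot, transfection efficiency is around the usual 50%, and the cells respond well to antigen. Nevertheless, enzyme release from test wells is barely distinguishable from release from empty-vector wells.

**Likely cause:** Nonexpressing cells degranulate normally and mask about half of any change. Adding wells improves precision but leaves this dilution intact.

**Remedy:** Insert a day of G418 into the existing schedule. That can be enough to approach 90% positive cells, without waiting for a stable line.

1. Use plasmids with a mammalian neomycin-resistance cassette, and start with at least twice as many cells.
2. Leave cells free of drug for 24 hours after the pulse.
3. Expose test and control cultures alike to 0.6 mg/ml G418 for the following 24 hours.
4. Rinse away dead cells, seed matched numbers of live ones, sensitize with IgE and assay.

**Verification:** The approach has little independent validation, so compare treated and untreated EGFP transfectants on a cytometer. Treated controls should still respond to antigen, with spontaneous release typically under 3%.

**If the problem persists:** Where enrichment is weak, titrate G418 over the same interval and improve electroporation, since a poorer start probably limits purity. Confirm that Munc13-4 or another known enhancer raises release before calling your construct inactive.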